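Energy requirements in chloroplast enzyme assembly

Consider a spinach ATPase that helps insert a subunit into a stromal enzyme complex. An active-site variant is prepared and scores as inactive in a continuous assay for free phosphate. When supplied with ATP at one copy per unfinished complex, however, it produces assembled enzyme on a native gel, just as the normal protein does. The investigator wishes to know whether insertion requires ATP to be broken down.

At one copy per complex, each ATPase need act only once. A variant that splits ATP and retains the products could therefore complete insertion while releasing no phosphate. To test this, incubate it with unfinished complexes and alpha-labelled ATP, keeping enzyme in excess over nucleotide. Denature the mixture, separate the nucleotides and calculate ADP/(ADP + ATP), subtracting a blank without the variant. Denaturation matters because it exposes bound ADP. Without this measurement, conclude only that continued cycling appears unnecessary, since insertion might depend on either binding or one cleavage.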